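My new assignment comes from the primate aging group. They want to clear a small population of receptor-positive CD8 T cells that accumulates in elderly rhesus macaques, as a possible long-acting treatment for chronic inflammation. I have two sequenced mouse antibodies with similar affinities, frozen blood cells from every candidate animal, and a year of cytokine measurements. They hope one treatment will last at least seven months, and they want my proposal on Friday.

Pilot the mouse variable domains as they are, on rhesus IgG1-LS, delivered by AAV9 without immunosuppression. That will be my proposal.

Someone will object that monkeys often clear vectored HIV antibodies within weeks. My answer is that those antibodies are extraordinarily mutated, a feature associated with anti-drug antibodies (ADA), whereas a plain chimera can keep working for most of a year. Grafting frameworks might sacrifice binding to solve a problem we don't have. Immunosuppressants would change the inflammation we are measuring.

First, I'll align both antibodies to their mouse germlines and pick the less mutated. Second, I'll add the rhesus constant regions, including LS for half-life and a tag at the heavy chain's C terminus. Third, I'll join the chains with furin-P2A behind a CMV enhancer/chicken beta-actin promoter and put three miR-142 target sites in the 3′ untranslated region. Nobody has isolated which feature limits ADA, so those sites stay.

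Fourth, I'll test native and codon-optimized forms of both chains and confirm that the highest-yielding combination binds. Fifth, I'll screen for AAV9-seronegative monkeys whose target allotypes are all recognized. Sixth, we'll spread 3 × 10^12 genome copies/kg over six intramuscular sites.

I should warn the group that antibody will probably crest at around six weeks and then fall to a plateau, with a modest, passing ADA rise nearby. The pattern that would send me back to grafting or drugs is mounting ADA with vanishing antibody and rebounding targets. I'll stain for the tag so that masked cells aren't scored as dead, and count any NK cells sharing the receptor.

This design has a short record, with one antibody and in animals whose SIV infection could have helped it persist. I need to follow a few old, uninfected monkeys for the full seven months before promising anything.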